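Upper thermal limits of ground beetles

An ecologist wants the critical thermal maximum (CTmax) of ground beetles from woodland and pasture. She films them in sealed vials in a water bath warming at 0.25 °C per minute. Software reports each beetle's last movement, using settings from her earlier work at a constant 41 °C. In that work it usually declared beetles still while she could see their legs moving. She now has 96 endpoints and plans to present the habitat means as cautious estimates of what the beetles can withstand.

These estimates are more likely to be too high than too low. A noise threshold makes two kinds of mistake. It hides weak twitches, which advances the endpoint, and it admits some bubbles, debris and flicker, which delays it. Hidden twitches can dominate at constant temperature. During a long ramp, however, warming water may create artifacts that the static calibration never included, and just one after coma becomes the last movement.

The temperature error is the ramp rate multiplied by the timing error. Here, a bubble 12 minutes after coma would add 3 °C. The evidence for this tendency is narrow and its cause is inferred, so establish the direction for each assay type as follows.

1. Film dead beetles or empty vials through a complete ramp, and check whether their signal grows with temperature. Use the maximum motionless signal as the threshold, estimating it afresh for each species and assay.
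2. Sum activity in bins of about 15 seconds, for blanks and live beetles alike. Subtract the threshold and replace negative values with zero. The last positive bin is the endpoint.
3. Plot activity against measured temperature. It should peak and then collapse. Watch the footage behind any endpoint well beyond the collapse.
4. Score some beetles by eye from both habitats in each assay. Calculate automated minus manual values, and test for a method effect and a method-by-habitat interaction. This is the decisive check, because positive differences on the ramp indicate inflated CTmax.
5. Record the last crossing of the vial's midline, with observer and software following the same body point. State how many beetles never cross.
6. Compare total distance moved. Like crossings, it may expose differences that last movement misses.

Until these checks are complete, treat the endpoints as relative measures. Group rankings often hold even when the absolute temperatures are wrong.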